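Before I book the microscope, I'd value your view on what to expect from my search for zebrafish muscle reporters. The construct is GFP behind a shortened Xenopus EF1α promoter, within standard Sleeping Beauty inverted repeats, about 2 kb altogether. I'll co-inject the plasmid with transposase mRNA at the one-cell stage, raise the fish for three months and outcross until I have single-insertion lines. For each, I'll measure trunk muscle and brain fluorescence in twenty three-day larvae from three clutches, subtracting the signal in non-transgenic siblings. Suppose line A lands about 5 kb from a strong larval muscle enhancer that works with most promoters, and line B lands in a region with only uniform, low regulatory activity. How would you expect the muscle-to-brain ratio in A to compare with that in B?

I first ask what enhancer trapping relies on. As developed with transposons in flies, it needs a promoter weak enough to be boosted, vector ends that let regulatory contacts through, and enhancers that act over a distance. Zebrafish enhancers readily work across 5 kb, and this one accepts most promoters, so my questions concern the construct.

Could the Sleeping Beauty repeats insulate the reporter? Some mobile elements do carry insulators, gypsy being the familiar example. But these repeats are only about 230 bp each and serve mainly as transposase binding sites. To erase the difference between the lines, they would have to block nearly all the input from a strong nearby enhancer. Standard Sleeping Beauty insertions are subject to position effects and can trap enhancers, which is why insulators are added when people want shielding. Any modest attenuation would leave the direction of the result intact.

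Could the promoter already be too active to respond? Full EF1α drives broad, strong expression, which could mask an enhancer's contribution. A shortened version should leave more room for activation, and even appreciable basal expression would mostly reduce the fold difference. Its own tissue preference, along with the different optical thickness of trunk and brain, is shared by both lines. By three days, muscle is well differentiated and GFP has had ample time to accumulate.

I expect line A to have a clearly higher muscle-to-brain ratio than line B, plausibly by severalfold, although that size is only a rough guess. Line B should show dim, broad fluorescence, with a baseline ratio that need not equal one. I would book the microscope and report the two tissue intensities alongside the ratio, since a brain signal close to the sibling background would make its exact value unstable.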